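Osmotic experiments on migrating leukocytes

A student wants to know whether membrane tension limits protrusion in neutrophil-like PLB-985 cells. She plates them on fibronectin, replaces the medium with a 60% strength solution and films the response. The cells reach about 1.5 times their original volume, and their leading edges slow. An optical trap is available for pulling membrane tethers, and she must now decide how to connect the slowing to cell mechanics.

It is natural to picture a swelling cell as a balloon growing tighter. A leukocyte, however, has a deeply wrinkled surface that can apparently smooth out with no lasting gain in tension. Neither swelling nor its effect on behavior establishes that the membrane tightened.

First, compare the area needed with the area stored. Treating the cell as a sphere gives A/A₀ = (V/V₀)^(2/3), so a volume ratio of 1.5 requires about 30% more surface. Neutrophils can roughly double their apparent area. The student should therefore predict unchanged tether force, including in cells whose resting tension is low.

Second, test that prediction by pulling tethers from individual cells before and after the exchange. Measure volume separately, on fibronectin and on the same schedule, and give control cells an isotonic exchange.

Third, make a negative result informative. If a 10% force increase would matter, collect enough pairs that a confidence interval centered on 1.0 would exclude 1.1. Use Arp2/3 inhibition to demonstrate that the trap detects a real change.

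Fourth, calculate apparent tension from T = F²/(8π²κ), with F the force and κ the bending rigidity. At fixed κ, 10% more force means 21% more tension. This quantity combines bilayer tension and membrane–cortex adhesion.

Fifth, if higher tension is essential, work through stronger dilutions until force leaves its plateau, verifying cell integrity at each step.

Finally, consider tension as the cause of slowing only if it measurably changed. Otherwise, examine curvature, shape and osmotic side effects, using confinement to deform cells without diluting them.

These expectations come from mildly shocked neutrophil-like cells, and published findings disagree, so verify them in each cell type. Cells with little accessible spare membrane may tighten, and a nonsignificant result leaves room for slight or short-lived increases.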